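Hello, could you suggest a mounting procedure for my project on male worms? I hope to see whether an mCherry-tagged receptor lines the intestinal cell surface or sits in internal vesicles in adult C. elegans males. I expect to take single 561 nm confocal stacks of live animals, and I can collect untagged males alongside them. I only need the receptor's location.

Naturally fluorescent gut granules could pass for your vesicles. In day-one adult hermaphrodites, brief fixation in 95°C water removes most gut autofluorescence, spares some reporters, disrupts others and rounds the lumen. That result isn't established for males, but if it carries over, live mounting leaves avoidable background.

Image tagged and untagged males, live and fixed, with identical settings. First try heating for a few seconds to a minute without levamisole, then cool promptly. If the receptor scatters or vanishes, stay live. If untagged guts darken and the receptor remains clear on its usual structures, use fixed males.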